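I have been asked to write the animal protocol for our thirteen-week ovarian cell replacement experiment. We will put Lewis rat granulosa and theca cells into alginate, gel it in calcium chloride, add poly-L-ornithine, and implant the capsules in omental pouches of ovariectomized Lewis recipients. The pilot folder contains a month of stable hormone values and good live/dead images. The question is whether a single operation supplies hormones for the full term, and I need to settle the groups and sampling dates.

The customary design samples heavily at first, then relies on gonadotropins and final histology to show durability. Its weakness is that estradiol can decline from around day 40-60 without disturbing either check. FSH and LH may remain suppressed, with inhibin perhaps helping to restrain FSH. Progesterone may not move, and explants may have sound walls, mostly live cells and minimal fibrosis.

I cannot assume this will happen here. Calcium gels behave differently across labs for reasons still unknown, and uncoated subcutaneous beads can sustain estradiol for around twelve weeks. My protocol has to test our own implants.

1. Above all, I will assay estradiol every week through day 90, together with progesterone, FSH and LH. I will not thin out sampling over days 60-90, when differences should be clearest.

2. I will make otherwise identical capsules with calcium and with strontium chloride, choosing the strontium concentration from a pilot of integrity, viability and secretion. Strontium may keep estradiol level and prevent visible calcification, though it has had little testing and is not always needed.

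3. I will include ovary-intact rats and an ovariectomized empty-capsule group for each crosslinker, since strontium has its own effects on bone.

4. I will compute the retained fraction, R = (T90 − C90)/(T30 − C30), from mean estradiol in treated rats (T) and their empty-capsule controls (C) on days 90 and 30. Output has held if R is about one. I will also compare within-rat slopes after day 40 between gels.

5. I will allocate extra animals for early retrieval, and stain both early and final explants with von Kossa.

If mineral and an isolated estradiol fall appear only with calcium, the gel is implicated, although stiffness could be responsible instead of calcification. If both gels lose output, or progesterone increases, I will turn to cell loss, oxygen supply and luteinization.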